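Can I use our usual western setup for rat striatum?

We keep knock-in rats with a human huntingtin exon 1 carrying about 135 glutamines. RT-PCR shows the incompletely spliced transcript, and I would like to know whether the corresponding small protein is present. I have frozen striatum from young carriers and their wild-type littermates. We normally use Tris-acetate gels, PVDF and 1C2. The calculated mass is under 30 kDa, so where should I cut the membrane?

Leave it whole, and change both the antibody and the membrane. A long repeat makes 1C2 look ideal, yet it can fail to show this fragment at native expression. Try mEM48, beginning at 1:50 and titrating, after checking that your rats carry its epitope just beyond the human proline-rich region. Blot onto nitrocellulose, as the fragment can be lost with PVDF.

Load whole lysate sonicated in RIPA with protease inhibitors. Transfer the stacker too, because mEM48 also recognizes aggregates trapped there.

Calculated mass will mislead you. A repeat like yours should run around 50 kDa on a Tris-glycine gradient, but possibly at 85-100 kDa on Tris-acetate. Your best marker is lysate from an exon 1 transgenic mouse with a similar repeat, which will be much brighter than your samples. Accept only a band that your wild types lack, and remember that size cannot distinguish splicing from proteolysis.

This advice comes from mice, and even there reports are mixed. Run duplicate lanes with your old antibody and membrane to see whether it holds in rats.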